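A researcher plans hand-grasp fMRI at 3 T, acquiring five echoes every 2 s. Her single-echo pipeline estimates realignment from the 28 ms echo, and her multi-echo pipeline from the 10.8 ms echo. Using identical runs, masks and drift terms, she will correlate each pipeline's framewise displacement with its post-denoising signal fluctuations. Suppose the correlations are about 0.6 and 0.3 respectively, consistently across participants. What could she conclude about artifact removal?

My first thought is that each pipeline is being judged against its own displacement trace. The 10.8 ms and 28 ms images differ in contrast and dropout, so could the multi-echo correlation be lower simply because its motion estimate is different?

The two echoes come from the same excitation, about 17 ms apart, so they see essentially the same head position, and rigid registration draws on the whole brain in both. A difference in scale wouldn't alter a correlation. To turn 0.6 into 0.3 through added measurement noise, roughly three quarters of the variance in the early-echo trace would have to be unrelated error. I'd expect the traces to agree closely, and the early echo, with more signal and less dropout, should if anything be the better one. The later echo may let a little BOLD signal into its motion estimates, but that is unlikely to produce such a large gap. Repeating both correlations with one shared trace would be an easy confirmation.

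I also wonder whether a lower correlation could reflect removal of real signal, since grasping and head movement can coincide. This measure can't establish how well activation is preserved, so that claim would need a look at the motor responses.

I think she can conclude that the multi-echo pipeline leaves fluctuations substantially less coupled to head motion, which is good evidence of better motion artifact removal in these runs. Displacement accounts for about 9% of the variance in her fluctuation measure, compared with 36% for the single-echo pipeline, so some motion-related signal remains. The advantage belongs to the pipeline as a whole, including echo combination and denoising.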